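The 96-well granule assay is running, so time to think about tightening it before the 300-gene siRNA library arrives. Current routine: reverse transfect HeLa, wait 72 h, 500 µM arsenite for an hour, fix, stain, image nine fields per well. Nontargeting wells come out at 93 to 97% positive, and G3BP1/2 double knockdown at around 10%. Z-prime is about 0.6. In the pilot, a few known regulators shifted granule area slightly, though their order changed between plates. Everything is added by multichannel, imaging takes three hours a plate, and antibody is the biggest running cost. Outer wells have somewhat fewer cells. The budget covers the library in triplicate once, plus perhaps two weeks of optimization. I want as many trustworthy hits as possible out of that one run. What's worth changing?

Lower the arsenite dose. At 95% positive, you can't see enhancers and will miss partial suppressors. Your Z-prime only shows that you can detect near-total granule loss.

1. In week one, titrate 50, 75, 100, 150, 250 and 500 µM at 30 and 60 minutes, including your known regulators. Aim for 50 to 70% positive in nontargeting wells.
2. In week two, repeat the best condition on three days. Choose on reproducible separation of those regulators, even if Z-prime falls. If it is too erratic, use the lowest stable dose and score the fraction of marker signal in granules.
3. Timing now matters more, so add arsenite and fixative in the same order and rhythm. Use one aliquoted arsenite stock.
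4. Fill outer wells with medium, and let plates settle for 20 to 30 minutes before incubating. With twelve scattered controls per plate, triplicates need about 21 plates.
5. Test half the antibody concentration in 30 to 40 µL, and cut fields if you still get 500 cells per well.

Run replicates from separate transfections with different layouts, normalize within plates, and flag low cell counts, since toxicity and density can mimic hits. If you stain for G3BP1, check that hits haven't simply reduced its level. Reserve some money to confirm hits with independent siRNAs.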